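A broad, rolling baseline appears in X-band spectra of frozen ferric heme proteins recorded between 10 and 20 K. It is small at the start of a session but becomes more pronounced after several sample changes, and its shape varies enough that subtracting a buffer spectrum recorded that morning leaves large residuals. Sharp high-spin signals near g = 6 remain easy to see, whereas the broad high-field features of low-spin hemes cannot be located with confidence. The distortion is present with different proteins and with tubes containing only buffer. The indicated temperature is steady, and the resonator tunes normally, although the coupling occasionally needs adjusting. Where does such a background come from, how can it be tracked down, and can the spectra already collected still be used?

The likeliest source is solid oxygen, from air entering the cryostat during sample changes or condensing on cold tubes. Accompanying ice would explain the coupling shifts.

Record a spectrum with no tube. If the background persists, warm to about 100 K under helium flow and recool. Disappearance implicates oxygen, while survival suggests a contaminated insert or resonator. If it appears only with tubes, degas samples and freeze them capped. To prevent recurrence, purge at room temperature, check the seals, wipe tubes, and change them quickly under slight helium overpressure.

The existing g = 6 signals are usable with local baseline correction. Rerun the low-spin measurements with blanks immediately before and after, because fitting this baseline can create or erase broad features.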